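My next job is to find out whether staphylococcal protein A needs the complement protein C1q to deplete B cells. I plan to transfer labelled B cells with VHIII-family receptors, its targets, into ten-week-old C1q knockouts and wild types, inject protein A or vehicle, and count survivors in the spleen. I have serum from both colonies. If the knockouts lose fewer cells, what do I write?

I can't write "requires C1q" yet. Protein A needs circulating IgG, and in C1q-deficient mice, added human polyclonal IgG roughly doubles depletion, reaching wild-type levels. Why they start low is unsettled.

I'll first immunoassay both sera for total IgG, subclasses and protein A-binding IgG. If they match, I'll add back C1q. If they differ, both genotypes get 1 mg of human polyclonal IgG intraperitoneally 24 hours before transfer, alongside unsupplemented groups, all with vehicle controls. A persisting gap sends me to add-back. If it closes, I'll write "not required when this IgG is supplied", rather than "plays no role".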